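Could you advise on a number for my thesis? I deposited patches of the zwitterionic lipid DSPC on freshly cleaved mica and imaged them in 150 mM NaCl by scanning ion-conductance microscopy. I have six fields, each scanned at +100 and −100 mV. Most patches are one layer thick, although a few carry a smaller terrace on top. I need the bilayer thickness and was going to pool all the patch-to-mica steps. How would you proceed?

Pooling would overestimate the thickness, possibly by several nanometres. The pipette hovers highest over nearly neutral surfaces, such as your lipid, and lower over charged surfaces of either sign, such as mica. Averaging opposite biases preserves that mismatch.

Measure from the first bilayer up to its terrace instead. Both surfaces carry the same charge, so their standoffs cancel. Confirm that the terraces vanish when you subtract the aligned scans. The remaining difference tracks charge contrast almost linearly. For height above mica itself, use atomic force microscopy or a modelled standoff correction.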